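Plant physiologists might reasonably consider measuring flashes harmless, since they add so little light. In cold, brightly lit Arabidopsis, however, flashing more often than hourly reportedly depresses photosynthesis and mimics cold injury, possibly by overloading electron carriers. Even a slight measuring intervention can be a treatment.

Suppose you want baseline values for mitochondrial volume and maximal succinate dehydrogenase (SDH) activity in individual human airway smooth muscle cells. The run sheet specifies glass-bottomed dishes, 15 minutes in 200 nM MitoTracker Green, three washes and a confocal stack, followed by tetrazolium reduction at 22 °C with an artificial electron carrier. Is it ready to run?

One measurement here touches the structure whose performance the next records, and any disturbance will hide in the baseline because no sample escapes it. The stain corresponds to the flashes, and SDH to photosynthesis. This loading can depress SDH activity despite washing and the carrier, so your baseline would probably be too low. Flashes can be spaced out, but no harmless dye dose is established, so amend the sheet:

1. Replace the stain with CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C, then wash and withdraw serum for 48 hours.
2. Image and assay evenly labelled cells.
3. Compare their activity with unlabelled controls, using 20–30 cells each. Limited evidence suggests they should match.
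4. Never pool volumes across labels, because GFP gives higher densities than MitoTracker Red.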